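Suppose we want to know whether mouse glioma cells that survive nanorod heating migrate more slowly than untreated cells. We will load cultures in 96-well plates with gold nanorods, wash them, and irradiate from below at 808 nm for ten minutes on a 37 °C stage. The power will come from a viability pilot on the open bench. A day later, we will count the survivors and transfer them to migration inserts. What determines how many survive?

A survivor must withstand both the beam itself and the nanorods' heating. Deaths can therefore be assigned to nanorods only when the beam alone spares cells. That depends on temperature: in some mouse glioma cultures, power tolerated on the bench lowers viability at 37 °C, despite warming bench medium only about 2 °C. So neither the pilot nor a thermometer can settle it.

Instead, expose each line, without particles, to increasing powers for ten minutes on the warm stage. At 24 hours, divide viability by that of matched unirradiated wells. Prepare your migrating cells below the power where this ratio first falls.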